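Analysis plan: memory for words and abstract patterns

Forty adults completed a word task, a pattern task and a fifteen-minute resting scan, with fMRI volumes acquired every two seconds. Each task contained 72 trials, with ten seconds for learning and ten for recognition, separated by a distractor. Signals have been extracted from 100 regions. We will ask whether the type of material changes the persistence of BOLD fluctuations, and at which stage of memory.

All inferential comparisons will be between series that have been segmented alike. Concatenating brief, phase-locked segments usually yields a higher Hurst exponent than the intact task run and can remove most of the average gap between task and rest. A whole-run baseline would therefore make a processing effect look cognitive.

For every region, task and stage, we will concatenate five volumes from each onset in chronological order, giving 360 points. The reference will comprise 72 five-volume resting segments in random order.

Each demeaned series will be cumulatively summed and quadratically detrended in windows of size s. We will average the root-mean-square residual F(s) across sessions and estimate H from F(s) ∝ s^H, using small scales that are linear on log-log axes in all conditions.

Words will be contrasted with patterns, learning with recognition, and each with segmented rest. These contrasts will be regional, because nearly equal global means can coexist with large local differences. We will interpret H as a relative index of short-scale structure, without claiming long-range memory within a stage.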